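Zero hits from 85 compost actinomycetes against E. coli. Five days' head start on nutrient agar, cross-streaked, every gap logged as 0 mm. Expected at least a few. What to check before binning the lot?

Keep them for now, because I would suspect the screen first. Nutrient agar often supports poor antibiotic production, and five days is short for many actinomycetes. E. coli is also a demanding sole indicator, since its outer membrane excludes many of their compounds.

Retest a dozen varied isolates on ISP2 and starch casein or soy flour agar, allowing 7 to 10 days at 28 °C, or 14 for slow growers. If they came from hot compost, use their isolation temperature. Cross-streak with Bacillus subtilis or Micrococcus luteus alongside E. coli, checking that yours carries no resistance markers. Use light suspensions, about 0.5 McFarland, and swab evenly to within 1 mm of the producer, as heavy inocula hide small zones. Include a known producer, such as streptomycin-producing Streptomyces griseus, and indicator-only plates.

If the known producer fails, fix the assay first. If only the Gram-positive indicator is inhibited, E. coli was the limitation. If E. coli zones now appear, it was the medium, timing or inoculum. Then rescreen all 85 under the best conditions.

Compare each whole streak with the indicator-only control, since an indicator occasionally grows beside a producer yet is inhibited farther out, which still logs as 0 mm. Check your existing plates or photographs for this too, and retest any that show it.

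Should the isolates stay blank, put plugs from well-grown, two-week-old cultures on freshly seeded Mueller-Hinton plates and refrigerate for two hours before incubating, to give diffusion a head start. Freeze stocks in 20% glycerol before discarding any plates.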